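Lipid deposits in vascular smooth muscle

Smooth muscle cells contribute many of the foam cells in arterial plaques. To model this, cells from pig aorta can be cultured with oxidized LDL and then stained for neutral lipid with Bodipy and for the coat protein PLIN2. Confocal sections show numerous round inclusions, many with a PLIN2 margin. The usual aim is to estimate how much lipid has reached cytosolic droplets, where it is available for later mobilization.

Most people would begin by adding up the inclusions with a PLIN2 margin. That is reasonable when lysosomal processing is intact, but oxidized LDL may impair it. In macrophages loaded with cholesteryl hemisuccinate-enriched LDL, PLIN2 (ADRP) can form clear rings around lipid that independent methods place in endolysosomes. A margin alone may therefore overstate droplet storage.

The remedy is to examine those same inclusions for a lysosomal membrane. Stain LAMP-2 together with PLIN2 and Bodipy, and measure intensity along a line through each inclusion in one confocal section. LAMP-2 maxima on both sides of the lipid identify an endolysosome, however good the PLIN2 margin looks. Set the cutoff on control cells containing true droplets, which should score negative. The droplet fraction for a cell is the volume with PLIN2 and no LAMP-2 ring divided by all Bodipy volume. Doubly labeled and unresolved inclusions are reported apart.

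Even in macrophages, laboratories obtain mixed results, and smooth muscle may behave differently. Check with a 96-hour chase without the lipoprotein, during which droplets should dwindle while trapped lipid persists.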